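Finding most genes of a bile acid pathway in stool seems to show that the pathway is present. In short bowel syndrome, however, they turn up where its products are nearly absent, probably because other bacteria carry similar genes.

A brown well in the Legiolert water test is similarly read as Legionella pneumophila. Other bacteria can brown it too, so one colonised tap can mimic a stubborn hot spot. Each signature loses its meaning among populations it was never tested against.

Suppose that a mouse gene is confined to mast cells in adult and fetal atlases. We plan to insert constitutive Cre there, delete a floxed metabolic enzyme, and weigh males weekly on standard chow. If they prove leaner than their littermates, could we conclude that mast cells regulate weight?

One identifier defines the altered population, although some stages went unsurveyed, and anything else that it selects will be credited to the target. Early embryonic cells are the possible other bacteria here, except that they would bequeath their deletion to liver, fat and brain. Leanness could then be wrongly assigned to mast cells.

That is only a suspicion, but it has a precedent. BCMA is restricted to antibody-secreting cells in adults, even by direct reporter, yet its constitutive Cre labels everything, probably through transcription at four to eight cells. Before concluding, examine the mast cell gene at every stage from oocyte through early post-implantation. Then cross to a Cre reporter and compare blood and organs with Cre-negative littermates. Fluorescence should be confined to independently stained mast cells.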